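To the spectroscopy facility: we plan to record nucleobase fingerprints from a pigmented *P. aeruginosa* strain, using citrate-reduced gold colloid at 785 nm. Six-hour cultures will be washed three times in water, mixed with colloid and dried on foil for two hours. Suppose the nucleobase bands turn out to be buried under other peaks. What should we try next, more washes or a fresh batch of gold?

Both options assume that the interference comes from outside the bacteria. Your procedure, though, ends with a treatment that many cells won't survive. Whatever leaks out at that point arrives too late to be washed away, and lands beside the enhancing metal.

The leak here could be pyocyanin, escaping as the drop dries. If so, you could use up weeks on rinses and new colloid and still have the same peaks.

With silver, drying appears to release this normally secreted pigment from washed cells. One strain gives mainly pyocyanin at 6 hours, but almost none at 3 hours or from blue-green broth at 24. We can't assume that gold behaves alike, so please send a pyocyanin standard, the filtered final wash, and supernatant from cells mixed with gold but never dried. Pigment bands appearing with dried cells, and in neither liquid, would support release on drying. In that case, try 3- and 24-hour harvests, all adjusted to OD 0.3, and keep the one that gives clear nucleobase bands on three separate days.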